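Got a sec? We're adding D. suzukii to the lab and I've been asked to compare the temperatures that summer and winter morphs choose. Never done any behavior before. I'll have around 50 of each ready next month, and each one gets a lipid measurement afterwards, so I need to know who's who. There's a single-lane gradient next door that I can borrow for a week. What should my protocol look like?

Test flies singly, alternating morphs, and give each a numbered vial. Aim for three-minute trials, since a lone melanogaster usually settles by then. With handling, 100 flies would fit into four two-hour sessions.

Spend day one piloting with spares. Suzukii may need longer, especially winter morphs, so read a dozen of each at 3, 10 and 20 minutes and use the earliest time when both are stable. Set roughly 12 to 30°C, map the surface temperature, and check for condensation and flies stuck at the cold end. If they stick, warm that end. If they need 20 minutes, aim for 35 per morph or add a lengthwise divider.

Aspirate each fly into the middle without anesthesia, leave it under dim, even light for your chosen time, and record the temperature where it sits. Freeze it immediately in a matching numbered tube at −80°C.

Match sex, age and time off food, and test at the same hours daily, since preference can drift through the day. Keep each at its rearing temperature until testing, remembering that differences will include acclimation.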